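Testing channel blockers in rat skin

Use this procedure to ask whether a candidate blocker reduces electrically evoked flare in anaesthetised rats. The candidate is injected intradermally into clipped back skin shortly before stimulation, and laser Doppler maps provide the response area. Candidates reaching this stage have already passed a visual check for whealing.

1. Image unstimulated blocker and equal-volume saline sites before injection and for ten minutes afterwards. Either injection can cause flare without whealing, which could conceal inhibition.
2. Measure the connected area above baseline mean plus two standard deviations, so each site has its own reference.
3. Repeat at fresh, stimulated sites with matched timing. Deduct the unstimulated blocker-minus-saline difference from the stimulated one to allow for background. Overlap makes this approximate.
4. Establish sizes in your own rats. Human forearm estimates, around 3 cm² for 100 µl saline, vary between laboratories and cannot be carried over.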